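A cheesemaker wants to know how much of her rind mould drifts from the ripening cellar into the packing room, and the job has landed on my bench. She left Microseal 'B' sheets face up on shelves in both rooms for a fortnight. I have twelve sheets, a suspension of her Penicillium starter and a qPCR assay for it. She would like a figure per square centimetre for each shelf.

My biggest decision is to grind the spores while they are still on the sheet. An ethanol or acetone wash, dried down for extraction, can leave nothing that amplifies, and I might wrongly tell her the room is clean. Her film's adhesive tolerates bead-beating, so it can stay in.

Settling can be patchy, so I'll cut several 3 × 1 cm pieces per sheet. Each gets curled edge to edge, leaving the glue accessible, in a PowerSoil Pro tube with 800 µL of lysis buffer. I'll beat three times for 45 seconds at 4.5 m/s, pausing 15 seconds between, then ice, repeat and ice again. After purification I'll elute in 36 µL.

With standard curve slope m and intercept b, copies per piece are 10^((Cq − b)/m) × elution volume / template volume. Dividing by three gives her figure.

I can't assume her strain behaves like the few species checked so far. I'll dry a tenfold starter series on spare film overnight and look for yields similar to the same doses pipetted directly, including film and reagent blanks. The lowest dose that always amplifies will be my detection limit.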